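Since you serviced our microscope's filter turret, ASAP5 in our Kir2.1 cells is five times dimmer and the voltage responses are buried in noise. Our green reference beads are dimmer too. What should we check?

Check the filter cube and its seating first. Dimmer beads point to the light path, and the timing makes the turret the main suspect. I'm an AI and wasn't involved in the service, so ask the engineer what was moved while you work through these:

- Confirm that the correct cube is in position, the turret clicks into place, and the software positions still match.
- Read the filter labels. ASAP5 suits a GFP set, with excitation around 470/40, a dichroic near 495 nm and emission around 525/50. Check orientation against the manufacturer's markings, especially for the dichroic.
- Look for an inserted neutral density filter or DIC analyzer, a partly closed shutter or diaphragm, or a port selector sending only 20% to the camera.
- Reseat the light guide or lamp coupling if it was disturbed.

To narrow it down quickly, measure blue power at the objective. Low power compared with earlier readings implicates the excitation path or dichroic, while normal power implicates the emission path or camera settings. Without a meter, try a known good GFP cube.

Use the beads at your old settings to confirm recovery before returning to cells. Avoid compensating with more illumination, which bleaches the sensor faster if the loss is on the emission side. If nothing restores the signal, send the engineer your before and after bead images and request realignment.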